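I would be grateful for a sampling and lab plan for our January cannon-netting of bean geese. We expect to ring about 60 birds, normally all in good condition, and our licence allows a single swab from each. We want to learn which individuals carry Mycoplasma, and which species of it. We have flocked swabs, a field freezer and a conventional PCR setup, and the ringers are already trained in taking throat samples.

Most people would start with the throat, as in chickens, but in bean geese that is likely to miss the great majority of carriers. Their mycoplasmas are found chiefly at the cloaca, where carriage can be common in fit, free-living birds. Retraining your ringers for cloacal sampling matters more than anything in the lab.

1. Pass the swab gently 1–2 cm through the vent and roll it on the cloacal lining.
2. Chill it in PCR-compatible preservative and get it to −20 °C or below by evening.
3. Run a genus-specific 16S PCR with an internal amplification control.
4. Test positives for M. anserisalpingitidis as the priority, followed by M. anseris, M. anatis and M. cloacale. Confirm some of the first by partial rpoB sequencing.
5. Sequence the 16S product of any left unidentified, since they may be an unnamed goose Mycoplasma.

Give the result as cloacal positives over birds tested. What is known comes from few birds, mostly sampled after death, so your rate may differ. Swabbing both sites on fresh hunted carcasses would check the choice locally.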